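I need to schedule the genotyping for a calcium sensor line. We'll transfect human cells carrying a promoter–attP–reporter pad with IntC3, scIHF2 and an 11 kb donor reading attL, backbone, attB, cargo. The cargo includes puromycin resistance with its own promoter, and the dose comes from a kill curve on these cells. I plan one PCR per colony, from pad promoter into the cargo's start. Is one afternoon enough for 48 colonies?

Untransfected survivors would be the usual threat to the workload, but the dose is already matched to this line. I'm less comfortable that a single PCR stands for success when the donor has two sites at which it could open. An engineered enzyme in a foreign cell needn't choose the partner its ancestor uses, and a test built around one product scores every other product as a failure.

My primers assume entry through attB. Entry through attL would put the whole backbone between them, and a short PCR would give nothing. I'd finish in an afternoon, discard the targeted colonies, and lose weeks repeating the transfection.

That is the likely outcome, because IntC3 with scIHF2 preferentially joins genomic attP to attL, without first removing the backbone. Nobody knows why, and the evidence is too narrow to exclude other routes. My working map is therefore pad promoter, attP, backbone, unused attB, cargo, attL, pad reporter.

For that map I need promoter-to-backbone and cargo-end-to-reporter reactions. I'll keep my original pair to catch attB entry or a backbone-free circle, and add backbone-to-reporter to distinguish whole-plasmid attB entry. Four reactions on 48 colonies make 192, so with controls I need three plates. I'll book two days, keep every colony growing until all four results are in, and reserve the following weeks for subcloning, sequencing both junctions, internal PCR and a copy-number Southern reaching into the genomic flank.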